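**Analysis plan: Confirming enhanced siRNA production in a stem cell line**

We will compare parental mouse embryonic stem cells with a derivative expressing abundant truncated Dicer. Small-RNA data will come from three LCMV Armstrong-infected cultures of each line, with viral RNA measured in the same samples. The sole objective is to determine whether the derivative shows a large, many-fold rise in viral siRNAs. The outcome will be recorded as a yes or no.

**Choice of measure.** LCMV segment ends yield reads with a non-templated 5′ G, and in stem-cell TraPR libraries the 21-nt forms overlap the siRNA range. Their dependence on Dicer remains an open question. When a conclusion rests on a weak signal or a modest difference, they warrant counting both with and without them. Our objective is a large increase in cells with abundant truncated Dicer, and unfiltered counts are sufficient to detect that.

**Processing.** Reads of 18–32 nt will be aligned jointly to the mouse genome and complete viral segments. Multimappers will contribute once. All viral reads of 21–23 nt will be summed and expressed per million 18–32-nt reads.

**Supporting checks.** We will examine length distributions, representation of both strands and 22-nt phasing. Viral RNA levels will be shown beside the counts, so that more substrate is not mistaken for more processing.

**Decision rule.** We will record a yes if the unfiltered count rises many-fold across replicates and the supporting checks are consistent with increased Dicer processing.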